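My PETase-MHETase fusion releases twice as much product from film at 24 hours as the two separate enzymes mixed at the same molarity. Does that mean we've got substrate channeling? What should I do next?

Not by itself. The fusion could simply keep PETase active longer or bind film better, and I'd bet on those before channeling. Free MHETase may also slow the mixture, since it can interfere before MHET removal pays off. Evidence for that is mixed, so check whether the mixture trails PETase alone. First confirm that the mixture contained as much of each active domain, using BHET for PETase and MHET for MHETase.

The most useful next experiment is to mutate the fusion's MHETase catalytic serine to alanine, then add equimolar free MHETase. If the advantage survives, it isn't channeling. Run this beside the original fusion, the mixture, PETase alone, and PETase with tenfold excess MHETase. If excess MHETase closes the gap, faster MHET removal is sufficient to explain it. A shortfall in either test could just reflect interference.

Measure TPA, MHET and BHET at about 1, 4, 8, 24 and 48 hours. Similar early rates that diverge later suggest stability, which you can confirm by preincubating the enzymes overnight before adding film.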